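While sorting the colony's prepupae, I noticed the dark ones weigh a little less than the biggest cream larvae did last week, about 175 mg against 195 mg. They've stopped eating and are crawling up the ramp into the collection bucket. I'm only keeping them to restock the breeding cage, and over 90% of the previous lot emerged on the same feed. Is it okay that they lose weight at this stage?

Yes, that's completely normal. Soldier fly larvae reach peak weight just before they darken, then stop feeding, empty their guts and use up some water and reserves as they wander. A drop of about 10% is ordinary, and yours may really be smaller, since you're comparing them with the biggest of the cream larvae. At 175 mg, with over 90% emergence from the previous lot, they are good breeding stock.

Empty the collection bucket every day or two so they don't pile up, and move them into 5 to 10 cm of barely damp coir or sawdust. Once they can bury themselves, they settle and pupate sooner, leaving more reserves for mating and eggs. Keep them dark and ventilated at about 27 °C and 60 to 70% humidity, under fine mesh to exclude parasitic wasps. They need no food, and most flies should emerge in two to three weeks. Expect the pupae to be a little lighter again.

When restocking, take prepupae from across the whole crawl-off period, because males tend to develop a little earlier and using only the first arrivals can skew the sex ratio. If you want a simple check on the colony, weigh 50 fresh prepupae from each batch and note their emergence, so that you're always comparing the same stage.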